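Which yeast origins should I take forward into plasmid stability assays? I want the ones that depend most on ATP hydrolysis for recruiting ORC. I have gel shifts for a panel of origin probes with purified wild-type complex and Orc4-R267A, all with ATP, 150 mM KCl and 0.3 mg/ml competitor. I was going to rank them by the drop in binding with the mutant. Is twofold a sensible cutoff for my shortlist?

No cutoff will rescue that ranking. R267A can footprint normally at low salt, but in your buffer it can bind around sevenfold worse than wild type because ATP no longer stimulates it. Your shortlist could simply reflect that defect.

Rerun each probe with subsaturating wild-type ORC, once with ATP and once with ATPγS, keeping incubations short to limit analogue hydrolysis. Compute shifted/(shifted + free), then the ATPγS/ATP ratio. Expect values near one, although this is established for only one origin. Pursue only reproducibly low ratios, and accept that you may have no candidates.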